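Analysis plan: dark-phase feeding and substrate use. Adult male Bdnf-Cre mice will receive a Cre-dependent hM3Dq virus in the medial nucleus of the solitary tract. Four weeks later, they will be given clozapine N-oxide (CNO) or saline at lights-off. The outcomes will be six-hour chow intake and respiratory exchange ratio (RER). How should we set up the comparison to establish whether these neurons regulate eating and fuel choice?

In these neurons, CNO doses nearing 1 mg/kg also reduce energy expenditure and body temperature, which may confound both outcomes. We will therefore first record expenditure and temperature after saline and 0.03, 0.1, 0.3 and 1 mg/kg intraperitoneally, treating receptor-negative littermates identically to detect effects of CNO alone. We expect 0.03 mg/kg to reduce intake and RER without detectable suppression. Because eating less lowers RER, that fall alone will not count as direct control of fuel choice. The primary comparison will use an effective dose that leaves both expenditure and temperature normal.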